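When the protein LC3B is attached to a lipid, it runs faster on a gel, so people measure the fast band. But in purified reactions a soluble intermediate, carrying no lipid at all, can run there too. You only tell them apart by spinning down the membranes.

Now take a mass spectrum of dissolved organic matter. One neat peak, assigned to a sulfur compound, can conceal chlorine or phosphorus compounds of almost equal mass. In both cases, the thing we expected gets the credit for whatever lands beside it.

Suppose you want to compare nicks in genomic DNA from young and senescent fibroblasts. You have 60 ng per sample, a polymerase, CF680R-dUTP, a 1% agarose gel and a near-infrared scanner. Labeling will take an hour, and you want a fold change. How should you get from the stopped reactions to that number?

Once again, position is our only evidence of identity, and things that travel together get counted together. Your labeled DNA corresponds to the lipid-bearing protein, or the sulfur compound. What might share its place? Free nucleotide runs far ahead, but the stock contains more than nucleotide. Any extra fluorescence in both bands would exaggerate incorporation and make the two cultures look more alike.

CF680R-dUTP does carry fluorescent impurities that run with genomic DNA, as do some batches of Atto680-dUTP. So pass every stopped reaction through a P30 gel-filtration spin column before loading. Treat no-DNA and no-polymerase controls likewise, and check that they are nearly blank. Then subtract the no-polymerase signal, divide by the DNA measured after cleanup, and take your ratio.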